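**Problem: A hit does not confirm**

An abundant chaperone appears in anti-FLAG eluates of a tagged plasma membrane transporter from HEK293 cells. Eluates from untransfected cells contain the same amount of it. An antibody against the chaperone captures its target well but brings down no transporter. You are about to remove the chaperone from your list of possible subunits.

True members of a membrane complex may co-precipitate in a single direction, so a specific hit that fails in reverse deserves a native gel before any verdict. Here, however, the chaperone is equally plentiful without any tagged transporter. Neither direction shows specific recovery, which leaves no one-way interaction to explain. Treat it as bead background and remove it as planned. The reliability of reverse pull-downs varies between laboratories, so check yours with a known partner, and compare each remaining hit with the untransfected control at matched loading.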